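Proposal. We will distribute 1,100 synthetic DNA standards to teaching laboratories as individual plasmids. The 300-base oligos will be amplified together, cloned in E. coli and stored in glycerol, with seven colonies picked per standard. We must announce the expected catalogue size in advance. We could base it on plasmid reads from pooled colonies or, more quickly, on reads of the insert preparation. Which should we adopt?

Review. The quicker option counts candidates before they have passed through the step that collects them. Collection can discriminate among sequences, so that perfectly good members scarcely appear afterwards. RNA switch selection offers an example: molecules whose folds conceal a docking site fail to attach to the capture strand and are discarded, however well they work.

Your standards must become colonies before anyone can pick them. If some seldom do, the insert reads will lead you to advertise plasmids that you cannot deliver. The resemblance doesn't implicate folding here, as the cause of uneven cloning remains unknown.

Please adopt the first option. A balanced pool of equal-length oligos can be heavily distorted by cloning. An amplicon forecast is an optimistic limit, and the scant evidence suggests an excess of roughly 10 to 45 percentage points. Scrape representative plates carrying far more than your 7,700 picks, and sequence with minimal amplification. Forecast from these frequencies, scoring unseen standards as zero and allowing for defective clones. Pick from other plates of that transformation. Put contingency money into a smaller replacement pool, because even twenty picks per standard may barely enlarge the catalogue.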